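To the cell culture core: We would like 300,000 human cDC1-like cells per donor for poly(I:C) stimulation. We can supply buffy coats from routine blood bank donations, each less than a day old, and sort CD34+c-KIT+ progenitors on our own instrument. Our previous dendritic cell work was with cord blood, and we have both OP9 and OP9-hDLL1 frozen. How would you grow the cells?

Thanks for the details. Your starting cells come from a different source than the one your experience rests on. Cells that pass the same sorting gate needn't have the same growth requirements, so conditions that suit one source can leave another barely dividing.

Routine donors aren't mobilized, and their progenitors can fail to expand in cytokines alone and grow poorly on OP9-only stroma. With only about 15,000 per 100 million mononuclear cells, the cord blood method could leave you well short.

We would skip pre-expansion and use human bone marrow mesenchymal stromal cells (MSCs), which probably support growth while OP9-hDLL1 supplies the Notch signal. Irradiate MSCs at 16 Gy and OP9-hDLL1 at 30 Gy, and seed 2,250 and 750, respectively, per round-bottom well of a 96-well plate. The next day, add 1,000 progenitors with FLT3L, SCF, TPO, GM-CSF, IL-7 and M-CSF. Over two to three weeks this can give about 100-fold expansion, roughly ten times the live yield on OP9/OP9-hDLL1, with a larger cDC1-like share.

Results differ between labs, so please send one buffy coat first. We'll compare the two feeder mixtures, count cells in your gate, and set the number of wells from that.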